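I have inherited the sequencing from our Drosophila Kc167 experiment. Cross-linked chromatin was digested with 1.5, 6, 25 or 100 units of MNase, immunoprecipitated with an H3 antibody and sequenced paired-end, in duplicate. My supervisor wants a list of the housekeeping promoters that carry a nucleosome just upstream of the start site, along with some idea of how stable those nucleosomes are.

My instinct is to find nucleosome-sized peaks that vanish at 100 units. But a fragile nucleosome is already cut internally at 1.5 units, so its promoter would look empty throughout. Including every length won't rescue it, because intact nucleosomes swamp the few percent of fragments that are short.

So I need to split first: under 140 bp and 140–200 bp, with any minimum-length filter off. After pooling consistent duplicates, I'll scale each class in each digest to its own total as counts per million (CPM). The short track at 1.5 units is where I call candidates.

I'll require five fragments, plus either no overlap with ordinary nucleosomes (called from pooled 140–200 bp fragments) or fourfold more short than long CPM at 1.5 units. That excludes ordinary breakdown products.

Then I must see the signal fade. I'll regress log2(short CPM + pseudocount) on log2(units), using the median of sample medians as pseudocount, and remove the GC trend. Promoters with strongly negative slopes within 200 bp upstream make my list, which won't state absolute occupancy.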